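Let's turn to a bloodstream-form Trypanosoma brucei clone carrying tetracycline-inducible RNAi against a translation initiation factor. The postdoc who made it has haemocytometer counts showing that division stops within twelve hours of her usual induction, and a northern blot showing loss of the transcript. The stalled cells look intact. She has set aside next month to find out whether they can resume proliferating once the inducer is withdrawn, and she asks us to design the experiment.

She should induce with doxycycline, at the smallest concentration that still stops growth completely, and begin her search at 300 pg/ml.

You might have picked tetracycline, since it is less stable and binds the repressor more weakly. Yet it takes around 2 ng/ml and is reported to fluctuate more from run to run, while so small a dose of doxycycline still permits recovery. Above all, she should avoid the everyday 1 µg/ml tetracycline. That may be some five hundred times what she needs, and the remnants could make a temporary arrest seem final.

Her first job, then, is a dose series in medium made with tetracycline-free serum: 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline, with her usual induction as the benchmark. The winner is the lowest dose whose curve matches that benchmark in each repeat. If 0.3 works, she must still look at 0.1.

Next she treats cells at about 3×10^5 per ml for twelve hours, spins them down, washes them in 20 ml of medium, and returns them to inducer-free medium with their selection drugs. She measures density and transcript for no less than three days. Growth may take a day to restart, and the message longer to normalise.

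On the day of the wash, she also plates tenfold dilutions of these cells and of washed, uninduced ones. Take minus the natural logarithm of the fraction of empty wells, divide by cells plated per well, and you have cloning efficiency. A flask can recover even when only a few percent of its cells do.

Lastly, she gives recovered cultures 1 µg/ml tetracycline. They should stall again, and continued growth points to RNAi escape.

Remember that these numbers derive from one VSG line. Doxycycline's steadier behaviour is unquantified, and failed washout at high doses remains a plausible risk without direct proof. Her own repeats and transcript measurements are the check.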